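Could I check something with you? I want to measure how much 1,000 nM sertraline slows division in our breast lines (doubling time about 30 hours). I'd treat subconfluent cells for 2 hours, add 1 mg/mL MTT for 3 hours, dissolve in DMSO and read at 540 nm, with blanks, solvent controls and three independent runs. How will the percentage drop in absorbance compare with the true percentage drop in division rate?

Let's start with division and follow it to the plate reader. Sertraline has 2 hours to act before MTT goes in, and at most 5 hours overall. With a 30-hour doubling time, our controls increase by 2^(5/30), or about 12%. Even if treated cells stop dividing instantly, we finish with only 11% fewer cells. Nearly all our signal comes from cells that were there before treatment.

Next, the cells turn MTT into formazan, which accumulates throughout the last 3 hours. We therefore sample the population at roughly 3.5 hours on average, so complete arrest gives about an 8% drop and halving the division rate gives about 4%. Those figures are generous, since cells late in the cycle may still divide, arrested cells can keep growing, and MTT itself disturbs the cells.

We also need formazan per cell to stay constant. Sertraline accumulates in lysosomes and can affect membrane trafficking and mitochondria, so it could shift dye reduction either way. At 1 µM in serum-containing medium we would expect little effect, but a few percent would rival our whole division signal. Finally, we remove the medium, possibly losing loose cells and crystals, and dissolve what remains in DMSO. Blanks remove optical background, but they leave the contribution of the starting cells untouched.

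So the absorbance drop will greatly understate any true drop in division rate, by roughly tenfold or more. We will probably read close to control, and a drop much above 10% would point to altered metabolism, death or detachment. To measure slowing, let's treat for about 72 hours, keep the cells subconfluent, and count live cells at the start and end, checking for death. The fractional slowing is then 1 minus ln(treated fold increase)/ln(control fold increase).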